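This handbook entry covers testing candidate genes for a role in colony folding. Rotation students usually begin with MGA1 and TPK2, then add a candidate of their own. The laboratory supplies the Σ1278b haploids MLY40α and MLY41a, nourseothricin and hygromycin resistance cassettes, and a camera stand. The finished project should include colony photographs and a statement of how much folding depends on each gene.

1. Sequence RIM15 before transforming. MLY40α carries the nonsense allele 1216G>T, whereas MLY41a does not, despite being described as congenic. Appearance will not identify the defect. Inspect available genome data for other stops and frameshifts, including heterozygous sites in the diploid, which mark parental differences.

2. Build knockouts in a verified RIM15⁺ parent. This choice has the greatest influence on your answer. Losing MGA1 or TPK2 normally changes folding little, but removes much of it when RIM15 is defective, so even the exact parent is a misleading control. Use MLY41a, or repair or cross out the stop and resequence. Record knockouts from uncorrected MLY40α as double mutants.

3. Compare strains of the same lineage, ploidy and mating type. These diploids are mostly smooth, and MATα haploids fold somewhat less for reasons independent of RIM15.

4. Resolve disagreements between mating types with a cross. Mate your nourseothricin-resistant RIM15⁺ knockout to a hygromycin-resistant rim15Δ and dissect tetrads. The separate markers identify wild type, both singles and the double, which you should collect in each mating type.

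5. Plate all genotypes together on yeast extract and peptone agar containing 0.5% glucose. On day six, score several segregants of each with the labels hidden. This limits the influence of plate batch, individual segregants and your expectations.

6. Calculate losses relative to wild type of the same mating type. Call the interaction synergistic if the double's loss is greater than the two single losses added together. Treat this as approximate, because the scale is ordinal.

7. Put functional RIM15 back into the double mutant. A return to the milder phenotype ties the enhancement to that gene.

8. Limit your conclusions. Support for synergy is qualitative and concerns MGA1 and TPK2. Doubles retain some folds, and the stop is usually weaker than rim15Δ. Other MATα stocks may be intact, and RIM15 need not explain every mismatch: ste7Δ and ste11Δ flatten MATa completely while leaving slight structure in MATα. Test other developmental traits separately.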